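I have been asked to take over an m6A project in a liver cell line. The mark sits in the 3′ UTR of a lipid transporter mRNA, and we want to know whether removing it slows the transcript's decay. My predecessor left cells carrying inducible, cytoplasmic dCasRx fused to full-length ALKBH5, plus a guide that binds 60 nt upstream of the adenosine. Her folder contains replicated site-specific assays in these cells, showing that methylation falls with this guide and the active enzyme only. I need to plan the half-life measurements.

Does that 60-nt gap matter? It would if this were dead LwaCas13a with the isolated ALKBH5 catalytic domain on a short linker. That editor appears to need its spacer across the methylated base, even though the enzyme prefers single-stranded RNA, and a guide a few nucleotides away may do nothing.

But reach belongs to the construct. Mine has a different Cas13 and the whole enzyme, and this guide has already been shown to work at this site in these cells. I have no reason to redesign it, so I will keep the flanking guide.

I will induce the editor and confirm demethylation in an aliquot of the same cultures. Then I will block transcription, collect a time course and measure the mRNA by RT-qPCR against a stable reference. The slope of ln(fraction remaining) against time is −k, and the half-life is ln(2)/k. A non-targeting guide and a catalytically inactive fusion will run alongside. If the half-life lengthens beyond both controls, I will take that as support for the mark promoting decay.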